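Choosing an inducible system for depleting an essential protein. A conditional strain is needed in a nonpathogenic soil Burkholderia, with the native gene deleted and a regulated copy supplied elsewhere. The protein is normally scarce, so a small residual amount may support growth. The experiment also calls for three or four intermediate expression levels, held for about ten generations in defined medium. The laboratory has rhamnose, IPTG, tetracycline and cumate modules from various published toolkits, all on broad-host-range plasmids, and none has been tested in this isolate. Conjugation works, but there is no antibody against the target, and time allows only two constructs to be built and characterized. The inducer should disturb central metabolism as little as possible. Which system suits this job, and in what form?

I'd use cumate, with cymR and the regulated gene integrated in single copy and a weak ribosome binding site on the target. Cumate generally gives graded expression at micromolar doses without a dedicated transporter. For a scarce protein, leak matters most, and a multicopy plasmid could support growth without inducer.

Check your module's cymR sequence before building. The evolved Marionette repressor, CymR^AM, carries S110G and A171V, which raise leak and narrow the graded range on pBBR1 plasmids. I'd use its P_CymRC promoter and codon-optimized gene with both Ser110 and Ala171 restored. The advantage is uncertain in single copy and in your isolate, so rely on the growth test below.

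Deliver it by mini-Tn7, with terminators flanking the cassette and cymR under a constitutive promoter known to work in Burkholderia. Confirm a single insertion by PCR, since these bacteria often have several glmS sites.

Some soil Burkholderia degrade cumate, so first check the genome for cym and cmt genes and test growth on cumate as sole carbon source. If your existing plasmids carry reporters, compare their leak and dose responses in your defined medium, which costs no new constructs, though fluorescence can miss enough leak to support growth.

For the second construct, I'd use the same cassette with roughly tenfold weaker predicted translation, because hitting the right expression window is the main risk. If cumate is consumed or induces poorly, build both with TetR and anhydrotetracycline instead, trying 2 to 200 ng/mL protected from light. Rhamnose has the best record for essential gene depletion in Burkholderia and suits a simple shutoff, but it may be catabolized and can give mixed on and off populations at intermediate doses. IPTG is metabolically quiet but often too leaky.

Delete the native gene with inducer present, then titrate from 0 to 200 µM cumate. Keep the construct that grows normally when induced and stops without inducer. Maintain it at the lowest dose giving normal growth, wash twice before depletion, and allow several generations for the protein to dilute before counting your ten. Keep cultures exponential by diluting into fresh medium with inducer.

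Without an antibody, measure levels by targeted mass spectrometry, or use RT-qPCR as a proxy. Include wild type and the integrated strain before deletion as controls, each with and without cumate, since uninduced CymR can itself shift the Burkholderia proteome. Plate final cultures without inducer to detect escape mutants.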